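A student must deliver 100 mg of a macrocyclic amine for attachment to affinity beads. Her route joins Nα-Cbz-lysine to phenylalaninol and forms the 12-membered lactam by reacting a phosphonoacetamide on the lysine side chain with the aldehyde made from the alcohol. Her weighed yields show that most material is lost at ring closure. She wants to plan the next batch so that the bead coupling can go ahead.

**Which change best secures her supply?**

She should put a removable 2,4-dimethoxybenzyl (Dmb) group on lysine's ε-nitrogen, which makes this closure much more efficient.

**When should it go on?**

It goes on first, by reductive amination with 2,4-dimethoxybenzaldehyde and NaBH₃CN, before phosphonoacetylation. After closure, warm TFA/thioanisole removes it along with Cbz, freeing the amine for the beads.

**Why not fold the chain by substituting the central amide?**

She might get no ring whatsoever. Bulk beside the aldehyde probably hinders attack more than folding helps, although that explanation is inferred.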